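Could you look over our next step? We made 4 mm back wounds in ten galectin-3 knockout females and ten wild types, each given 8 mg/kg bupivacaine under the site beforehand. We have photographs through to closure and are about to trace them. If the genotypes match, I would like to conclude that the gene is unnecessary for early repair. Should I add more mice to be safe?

Spend those mice on a comparison without bupivacaine. It can impede closure for several days and abolish the wild type's head start without moving the closing date, so dosing everyone equally does not protect your conclusion. Randomise each genotype to drug or saline, and arrange shared alternative analgesia with your vet. Compare wound areas relative to baseline through day 5. Labs report differing effects, so look for delayed wild types and a reduced genotype gap in your own drug arms. Until then, matching curves mean only that no difference was detected under bupivacaine.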